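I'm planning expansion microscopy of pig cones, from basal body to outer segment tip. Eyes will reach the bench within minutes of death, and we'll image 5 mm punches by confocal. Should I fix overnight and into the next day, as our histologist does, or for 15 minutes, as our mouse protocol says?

Post-mortem decay is the usual fear, but your quick collection largely removes it.

What matters more is that your image spans both a robust scaffold and fragile layered membranes. A brief treatment can hold the first while letting the second distort as the specimen swells. In dog retina, the mouse schedule leaves normal cilia attached to badly damaged outer segments, probably because the membrane stacks are too weakly stabilized. I'd suspect the same in pig, which would cost you most of each cone's shape.

So favour the long option. For dog, fixing the eyecup in 4% paraformaldehyde for 3 hours and then 2% for 24 hours preserves outer segments better, with no detectable loss of expansion or change in ciliary protein localization. That isn't established for pig, so first give paired eyes one schedule each. Compare cone arrestin staining with an unexpanded section, and adopt the long schedule if outer segments look better while the gel still expands about fourfold.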